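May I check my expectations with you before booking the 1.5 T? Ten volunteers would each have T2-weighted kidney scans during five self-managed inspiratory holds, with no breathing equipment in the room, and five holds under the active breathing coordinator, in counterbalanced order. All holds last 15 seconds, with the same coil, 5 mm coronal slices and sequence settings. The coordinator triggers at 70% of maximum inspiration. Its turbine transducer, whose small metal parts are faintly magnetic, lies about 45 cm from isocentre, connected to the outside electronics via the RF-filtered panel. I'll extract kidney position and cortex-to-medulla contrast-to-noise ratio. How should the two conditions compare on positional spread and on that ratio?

If this comparison misled you, the cause would probably be something that accompanies the coordinator, which counterbalancing cannot remove. The transducer could distort the field or introduce noise. However, a small magnetic part's disturbance falls with the cube of distance, so at roughly 45 cm it is about 700 times weaker than at 5 cm. Shifting the kidney by one pixel would typically take a hundred hertz or more, far beyond what faintly magnetic parts should produce there. The filtered panel addresses the main route for RF noise.

The other candidate is inspiration depth. Self-managed holds may be deeper than 70%, placing the kidneys differently relative to the slices and coil. That mainly changes mean position, so calculate spread around each volunteer's own mean for each condition. Movement is largely head-to-foot, within the coronal plane, and small relative to the coil, so anatomically matched regions should give similar signals.

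I would book the scanner. Expect a smaller hold-to-hold positional spread with the coordinator, roughly 1–2 mm against several millimetres unaided, and essentially unchanged cortex-to-medulla contrast-to-noise in individual scans. Both methods keep the kidney nearly still for 15 seconds, while the coordinator returns it more consistently to the same place.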